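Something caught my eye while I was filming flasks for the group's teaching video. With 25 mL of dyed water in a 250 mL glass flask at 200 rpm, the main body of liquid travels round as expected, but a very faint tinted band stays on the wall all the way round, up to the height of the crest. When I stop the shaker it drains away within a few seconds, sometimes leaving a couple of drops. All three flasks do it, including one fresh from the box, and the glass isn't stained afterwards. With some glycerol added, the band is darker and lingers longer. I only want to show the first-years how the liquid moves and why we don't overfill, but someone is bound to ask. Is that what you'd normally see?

Yes, that is exactly what you'd normally see. Water wets clean glass, so the travelling liquid leaves a thin film behind it. At 200 rpm the crest comes round every 0.3 seconds, far sooner than the film can drain, so the wall stays coated all the way round up to crest height. Once you stop, it runs down and may leave a drop or two. Glycerol makes the liquid more viscous, so the film is thicker, looks darker and drains more slowly.

It also helps with your explanation of overfilling, which you could put to the first-years like this:

- The moving liquid paints a fresh film on the wall with every turn. The film takes up oxygen quickly because it is so thin, and is mixed back in on the next pass.

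- Oxygen enters through both that film and the surface of the main body of liquid. Adding more medium increases the volume much faster than it increases those surfaces, so each millilitre gets less oxygen.

- About 10% of the flask's nominal volume, like your 25 mL, is a good fill for aerobic cultures, with 20% a common upper limit. A low fill also helps keep the plug dry, which matters for both air exchange and sterility.

For the video, try 25 mL and 100 mL side by side at the same speed, with the same dye concentration. A white background with diffuse light from behind will bring out the band, and slow motion at 120 or 240 frames per second will show the crest laying it down. Keep recording as you switch off, because the film is easiest to notice as it drains. If it is still too faint on camera, add more dye or use your glycerol mixture, mentioning that it exaggerates the thickness. Wash the flasks well and rinse off all the detergent beforehand, since grease breaks the film into patches and detergent makes foam.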